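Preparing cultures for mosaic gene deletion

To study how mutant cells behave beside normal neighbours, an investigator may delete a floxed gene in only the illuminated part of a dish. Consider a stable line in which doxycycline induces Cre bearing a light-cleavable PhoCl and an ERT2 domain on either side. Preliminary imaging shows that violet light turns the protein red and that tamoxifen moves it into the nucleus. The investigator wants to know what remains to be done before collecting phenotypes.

Neither observation demonstrates recombination. A doubly flanked Cre can pass both checks and still leave loxP sites untouched after illumination. Test a recombination reporter, using constitutive Cre as a positive control. The flanked protein may work under some expression conditions, but if only the control switches, rebuild it.

The replacement begins with complete Cre, unobstructed at its N-terminus, and continues with one PhoCl and two flexibly linked ERT2 domains. The paired domains improve cytoplasmic retention, yet both depart after a single cleavage. If delivery is lentiviral, verify that both repeats survive.

Expect some deletion in darkness, and resist raising induction, which increases background along with yield. Give doxycycline for only 24 hours, starting in the 2-10 nM range, and apply 405 nm light soon after removing it. Compare illuminated and dark cultures, with and without induction, five to six days later, since a next-day reading can hide leak.

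These recommendations rest on limited evidence. A Cre blot of cell fractions offers a further local check: intact nuclear fusion near 137 kDa indicates leak, while a smaller nuclear band after illumination indicates release.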